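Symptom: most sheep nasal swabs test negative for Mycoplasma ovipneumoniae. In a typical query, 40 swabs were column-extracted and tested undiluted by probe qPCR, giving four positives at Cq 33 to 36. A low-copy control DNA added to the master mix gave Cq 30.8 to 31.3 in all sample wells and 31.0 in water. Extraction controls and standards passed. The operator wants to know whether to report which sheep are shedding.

The usual approach is to accept the undiluted results, and its flaw is that an inhibited reaction can look exactly like a negative one. That problem arises when extracts of mucus-rich, cell-rich swabs still suppress amplification after the column. In such cases, retesting everything at 1:10 can uncover several times more positives.

Here, however, the added control amplified at essentially the same cycle in every sample as in water, including all the negative samples. Inhibition strong enough to hide the target would have delayed or abolished that signal. These extracts are amplifying normally.

Action: keep the undiluted results and issue the report. A dilution run is unnecessary. With no delay to relieve, a tenfold dilution would simply add about 3.3 cycles, moving these positives to roughly Cq 36 to 39, where some could be lost.

Report four sheep with detectable nasal shedding and the others as not detected. As with any nasal test, a negative does not exclude carriage deeper in the airway. Continue including the control in future batches.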